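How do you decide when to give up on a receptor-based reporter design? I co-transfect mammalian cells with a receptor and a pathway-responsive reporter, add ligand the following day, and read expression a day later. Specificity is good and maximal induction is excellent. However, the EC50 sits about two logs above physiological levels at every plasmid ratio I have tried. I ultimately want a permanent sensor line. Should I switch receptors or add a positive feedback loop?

You don't yet have the measurement needed for either decision. Transient delivery alone can cost two logs or more of apparent sensitivity. The probable culprit is the wide spread of plasmid copies among cells, and all your ratios retained that spread. Excellent induction at saturation tells you little about the low end.

Move the receptor into a selectable transposon such as Sleeping Beauty, transfect it with transposase, and keep the cells under selection for around ten days. An untransfected dish should die completely. Integrating the reporter too is preferable, but you can supply it transiently. Most of the benefit may already be present in the uncloned pool.

Test that pool beside your present setup and a receptor-free control, using vehicle and 1 pM to 10 µM ligand in triplicate for a day. Fit four-parameter logistic curves, confirm both plateaus, and repeat independently. Physiological doses should give graded signals exceeding the vehicle mean by three standard deviations. Screen clones if they nearly do, and build the loop only if stable cells remain inadequate.

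Don't simply divide your current EC50 by a hundred, because there is too little evidence to predict the shift for any given receptor.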